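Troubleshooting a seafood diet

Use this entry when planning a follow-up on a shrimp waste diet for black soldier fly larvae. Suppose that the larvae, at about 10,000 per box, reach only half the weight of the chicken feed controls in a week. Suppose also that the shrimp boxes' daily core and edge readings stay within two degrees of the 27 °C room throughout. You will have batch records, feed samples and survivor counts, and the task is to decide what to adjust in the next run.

1. Look over the whole week's temperatures. Some moist feeds, including spent grain and rapeseed cake, get very hot mid-rearing and look unremarkable at harvest, which leaves heat and nutrition tangled together. These shrimp boxes stay near a suitable room temperature every day. Overheating cannot explain their poor growth, so cooled boxes are unnecessary.

2. Verify stocking numbers, starting age and ration against the batch records. A setup error is the cheapest fault to correct.

3. Compare survivor counts with individual weights. Losing larvae and growing small ones can call for different remedies.

4. Measure moisture, pH and nutrient composition in the feed samples. Ruling out overheating does not identify the cause, and these measurements suggest what to try.

5. Change one thing at a time, such as water content or the share of chicken feed blended in, using three boxes per version. Keep unchanged shrimp boxes for comparison and continue the routine readings, since a new blend may warm differently.

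6. Adopt the adjustment that improves growth by more than the scatter among replicate boxes.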